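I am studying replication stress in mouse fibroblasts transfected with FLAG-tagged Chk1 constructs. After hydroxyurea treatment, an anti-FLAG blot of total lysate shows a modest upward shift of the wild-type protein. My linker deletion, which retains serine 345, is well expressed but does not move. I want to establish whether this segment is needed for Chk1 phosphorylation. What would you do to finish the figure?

I would test the deletion more sensitively before calling the segment necessary. When a protein is overexpressed, only a small portion may be modified. Your deletion could reduce that portion enough to hide the shift, and seeing wild type move does not exclude this.

1. Collect treated and untreated cells expressing the deletion, wild type, S345A or vector alone.
2. Lyse them cold with phosphatase and protease inhibitors.
3. Immunoprecipitate with anti-FLAG from a large, equal input, checking the supernatant for depletion. The amount used in fission yeast is 10 mg of protein.
4. Divide each eluate between a blot for mouse Chk1 phospho-S345 and a blot for FLAG.

If hydroxyurea reproducibly induces even a weak phospho-band, the deletion can still be phosphorylated. If none appears, describe S345 phosphorylation as undetectable only after confirming wild-type induction, similar FLAG recovery and clean negative controls. Repeat any pull-down with poor recovery, and make no claim about other sites.

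This plan rests on limited yeast evidence, so dilute your treated wild-type eluate to learn how weak a response you can detect.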